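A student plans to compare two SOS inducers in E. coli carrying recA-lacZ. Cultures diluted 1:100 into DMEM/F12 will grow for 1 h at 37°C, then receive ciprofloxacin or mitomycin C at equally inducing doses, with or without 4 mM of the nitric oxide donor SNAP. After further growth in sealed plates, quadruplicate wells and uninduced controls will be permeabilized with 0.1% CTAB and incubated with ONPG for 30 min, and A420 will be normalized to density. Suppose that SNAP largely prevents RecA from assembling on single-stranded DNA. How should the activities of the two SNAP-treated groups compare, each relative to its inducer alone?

Both SNAP-treated groups should show much lower activity than their inducer alone, and by a roughly similar proportion, falling towards the uninduced level.

Ciprofloxacin traps gyrase and topoisomerase IV on cleaved DNA, whereas mitomycin C alkylates and crosslinks DNA. These different lesions feed into the same pathway. Their processing exposes single-stranded DNA, RecA forms a filament on it, and that filament stimulates the LexA repressor to cleave itself. If SNAP largely prevents filament assembly, LexA stays intact and recA-lacZ stays repressed, whichever drug caused the damage. Since the doses are equally inducing, both groups start from about the same activity and lose most of the induced portion. Some signal will remain because recA has appreciable basal expression.

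One might wonder whether 4 mM SNAP also lowers the signal by impairing β-galactosidase or protein synthesis generally. To alter the comparison, that effect would have to differ substantially between the two drugs, but both groups share the same strain, reporter, SNAP dose and assay. It would also push in the same direction as the RecA block, deepening both decreases without separating them. Normalizing to density accounts for differences in the amount of bacteria.

The expected result is therefore strong, comparable suppression of the responses to ciprofloxacin and mitomycin C.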